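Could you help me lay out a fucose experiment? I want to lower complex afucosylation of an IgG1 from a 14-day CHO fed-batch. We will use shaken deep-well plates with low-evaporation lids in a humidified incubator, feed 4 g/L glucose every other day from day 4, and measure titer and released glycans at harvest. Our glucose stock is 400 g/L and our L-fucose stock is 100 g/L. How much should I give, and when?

Evaporation is the usual fear with two weeks in plates, but your lids and humidified incubator should keep it in hand. I would think harder about introducing one substrate while continually restocking a much more plentiful relative. Cells may respond to the newcomer's share of the supply, so a respectable concentration can still be too little.

Here the plentiful relative is glucose, at about 22 mM per feed. A customary spike of a few millimolar fucose could leave afucosylation unmoved, and you would cross off a sugar that can lower it.

Fucose that does nothing as a bolus can work when it takes the place of part of the glucose, so set your doses as fractions of the feed. Try 8, 17, 33 and 67% by mass at every sugar feed, against glucose alone. For 33%, each liter of culture gets 1.32 g fucose and 2.68 g glucose, or 13.2 mL and 6.7 mL of your stocks.

Other labs report mixed results, and nobody should assume that the ratio matters more than dose or timing. Check by giving some wells that same fucose schedule with all 4 g/L of glucose.

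Fucose is a poor fuel, so watch residual glucose and reduce the fraction if it runs out. Subtract high-mannose glycans from total afucosylated glycans before normalizing to controls. Then pick the lowest effective fraction, probably near the middle, since high ones can cost about a fifth of your titer.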